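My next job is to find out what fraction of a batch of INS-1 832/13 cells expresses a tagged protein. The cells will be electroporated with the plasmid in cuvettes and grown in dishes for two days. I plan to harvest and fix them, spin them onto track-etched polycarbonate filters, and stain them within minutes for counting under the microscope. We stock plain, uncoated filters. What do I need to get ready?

Beta cells, polycarbonate and a quick spin make me stop and think about the surface. When live INS-1 cells are centrifuged onto polycarbonate nanopores and pulsed through them a few minutes later, very little plasmid gets in. That is true of bare membranes and of those coated with polyvinylpyrrolidone or fibronectin. For that job I would put down about 12 nm of alumina by atomic layer deposition, which raises delivery dramatically.

But where does the plasmid enter my cells? It goes in while they are in the cuvette, two days before they touch a filter. By the time I spin them they will be fixed, and no pulse follows. The filter only holds them while I stain and count, so its surface has no say in how much DNA they received.

I need nothing beyond the usual staining supplies, then. I will collect the cells, stain for the tag and for nuclei, set the threshold with untransfected cells, and divide tag-positive cells by total nuclei. The plain filters from our stock will do.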